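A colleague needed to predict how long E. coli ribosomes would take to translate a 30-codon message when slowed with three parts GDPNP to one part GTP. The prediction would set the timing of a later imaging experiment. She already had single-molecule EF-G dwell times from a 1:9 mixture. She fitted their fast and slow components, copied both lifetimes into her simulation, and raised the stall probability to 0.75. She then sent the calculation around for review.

Neither stall parameter is justified at the new ratio, and the copied lifetime is the larger concern. EF-G appears to end a stall by releasing GDPNP and capturing GTP while still on the ribosome. In an analog-rich mixture it often captures another GDPNP, so expect stalls several times longer. The stall probability also need not match the analog's share of the pool and may be well below 0.75. These errors oppose each other, but cannot be trusted to cancel.

Collect dwells at 1:9, 1:1 and 3:1 with total nucleotide unchanged, and include a GTP-only control. Use a stepping readout to select productive visits. Fit two exponentials independently at each ratio, correcting for bleaching and censoring truncated events. A slow lifetime that grows with the ratio supports exchange, though only indirectly. A flat one would justify reusing it.

Then take the slow fraction f and both lifetimes from the 3:1 fit and calculate the mean transit time as 30 × [fτslow + (1−f)τfast + tother], where tother covers the rest of each elongation cycle in that mixture.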